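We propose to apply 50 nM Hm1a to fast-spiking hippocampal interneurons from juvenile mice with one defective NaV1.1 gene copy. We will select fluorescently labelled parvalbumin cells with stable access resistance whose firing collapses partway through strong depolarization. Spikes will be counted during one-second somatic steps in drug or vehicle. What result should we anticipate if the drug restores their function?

Review. Mistaken cell identity is a common objection, but the label and firing pattern answer it.

I also considered whether the stimulus engages the process being treated, since a test that goes around that process can return a false negative. Long steps can miss Hm1a in CA1 pyramidal cells and oriens interneurons, probably because they bypass dendritic amplification. Detection there calls for a constant synaptic stimulus initially giving about 50% firing.

These cells, however, are selected because they cannot sustain a train. The long step itself exposes the defect, and the missing spikes leave ample room for improvement. Collapsing fast-spiking cells are just the case in which this assay remains useful.

Rescue should appear as firing that continues later into the step, with higher counts at currents that previously caused failure. Run identical steps before and after application, and compare with vehicle as proposed.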